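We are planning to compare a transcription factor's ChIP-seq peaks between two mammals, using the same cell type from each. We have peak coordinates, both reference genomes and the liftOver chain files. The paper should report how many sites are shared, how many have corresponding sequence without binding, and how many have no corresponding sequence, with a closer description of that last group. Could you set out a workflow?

Map every peak with both liftOver and an independently built multispecies alignment, and call it non-alignable only when both fail. The two can leave different peaks unplaced even when their overall mapping rates look alike. With liftOver alone, the group you want to describe could contain many peaks that another alignment would place.

1. Choose an Ensembl EPO release that includes both species. Make sure that the peaks, chains and alignment use matching assemblies.

2. Run liftOver with minMatch set to 0.1, so that 10% of a peak's bases must map.

3. Submit the full peak list to EPO. Accept a peak if at least one of its bases sits opposite a base, rather than a gap, in the target species.

4. Pool the successes, recording which source supplied each.

5. Test the added placements, whose accuracy has not been established. Take a few hundred liftOver failures plus some successes, and require 10% aligned in both sources. Compare flanking genes between species, and compare locations wherever both sources give one.

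6. Keep the pooled set if many failures map with matching neighbors and the shared placements agree. Use liftOver alone if few map. Tighten the cutoff if placements conflict or disrupt gene order. If you cannot run this test, pool the results and flag single-source placements as uncertain.

7. Call a placed peak conserved when its mapped region overlaps a peak in the other species by at least one base. Call the other placed peaks alignable but unbound.

8. Calculate the non-alignable fraction as 1 − (A + B − C)/N. Here A and B are each source's successes, C is their shared successes, and N is the total number of peaks.

Report the three classes separately, and base your closer description on the peaks that remain unplaced after both searches.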